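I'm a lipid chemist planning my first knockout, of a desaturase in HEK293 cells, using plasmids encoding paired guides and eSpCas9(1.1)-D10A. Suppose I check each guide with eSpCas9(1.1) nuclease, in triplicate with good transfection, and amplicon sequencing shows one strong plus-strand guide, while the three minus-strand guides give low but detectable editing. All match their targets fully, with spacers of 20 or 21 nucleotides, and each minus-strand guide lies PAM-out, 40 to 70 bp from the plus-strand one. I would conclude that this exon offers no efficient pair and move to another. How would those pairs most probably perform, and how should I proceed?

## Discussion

The usual reasoning is that a double nick needs both guides, so a pair can be no better than its weaker member. That would condemn all three pairs. Poor delivery and sampling noise are unlikely to explain the weak results, given your transfection and replicates, and PAM-out guides at those distances are a reasonable arrangement for D10A.

But could the pairs work well regardless? Your screen measures indels from a nuclease, which is a different task from supplying one nick. A blunt cut can be rejoined perfectly and go uncounted, whereas staggered nicks leave long overhangs that tend to be repaired with deletions. Also, eSpCas9(1.1) was designed to grip the displaced DNA strand less firmly, which makes unwinding more demanding and can penalise even fully matched guides, particularly with 21-nucleotide spacers. A strong partner opening and nicking the DNA nearby could improve local access and help a marginal guide engage. Testing guides singly would miss both effects.

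The alternative is that the weak guides are misfolded or barely expressed, which no partner would fix. Yet all three edit detectably, so each forms some active complex, and the strong guide shows that the region can be reached. On balance I expect at least one pair to edit substantially better than its weak guide did alone, possibly approaching the strong guide. I hold that with moderate confidence, and am less sure which mechanism would dominate.

Stay with this exon for one more transfection. Try the strong guide with each of the three partners using the actual nickase, and sequence an amplicon long enough to capture deletions spanning both sites. Clone from the pair giving the most frameshifts, and move only if all three perform poorly.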